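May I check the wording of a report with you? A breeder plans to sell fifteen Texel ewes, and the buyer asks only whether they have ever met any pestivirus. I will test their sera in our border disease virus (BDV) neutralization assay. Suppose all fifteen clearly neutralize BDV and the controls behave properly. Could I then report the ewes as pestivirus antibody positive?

The buyer's question covers any pestivirus, and that makes your assay enough for these sera. Antibodies to pestiviruses cross-react, so clear neutralization of BDV supports your wording whichever member of the group induced them.

You would need more if you were asked to name the virus. Sheep infected with the Italian ovine pestivirus generally neutralize BDV better than genotype 1 classical swine fever virus, even though their infection is related to swine fever. The relationship shows in their strong neutralization of genotype 2, which is why a typing panel should contain that genotype from the first round. Yet even such a ewe would be correctly described as pestivirus antibody positive, so extra strains could not change your answer to this buyer.

Run the assay as planned, confirm that the controls pass and apply your established cutoff. List BDV as the test virus without naming it as the cause of infection. For each clear reactor, write "pestivirus antibody positive by neutralization test" and send the report.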